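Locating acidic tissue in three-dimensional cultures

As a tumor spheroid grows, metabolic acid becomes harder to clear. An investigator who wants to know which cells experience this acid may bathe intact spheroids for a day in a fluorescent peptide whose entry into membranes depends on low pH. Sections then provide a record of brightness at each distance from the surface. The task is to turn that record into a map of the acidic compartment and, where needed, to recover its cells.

Intuition suggests that a membrane-binding probe should stain the outside best and the center worst. Prolonged labeling with pH-low insertion peptide (pHLIP) reverses this order. Molecules that insert in acidic tissue are thought to be held there, allowing a limited supply to build an intense signal.

Three zones result. The outermost 50 µm is moderately fluorescent, but a non-inserting control stains it similarly, pointing to adsorption. At approximately 50-100 µm, fluorescence drops, consistent with little adsorption or insertion. The core is much brighter than the rim and lacks control staining, indicating extracellular acidity.

Begin with spheroids of roughly 500 µm or more that have minimal necrosis, which can interfere with labeling. Incubate them intact with 2 µM fluorescent pHLIP variant 3 for 24 hours, and treat a parallel set with the non-inserting control K-pHLIP. Wash, fix in 4% paraformaldehyde, and prepare 5 µm cryosections at the equator so that the core is included.

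Next, graph background-subtracted intensity by depth, using bins of about 20 µm to preserve the trough. When the dyes differ, a reasonable correction is

S(d) = P(d) − K(d) × P(rim)/K(rim),

in which d is depth, P is probe intensity, and K is control intensity. Place the acidic compartment inside the trough, where the probe alone increases.

To recover cells, apply both peptides together, dissociate the spheroids, and sort the pHLIP-positive, control-negative population with compensation for spectral overlap. The control excludes rim cells. Enrichment of oxidative phosphorylation and fatty acid metabolism transcripts relative to pHLIP-negative cells lends indirect support.

The profile has been established in only one colorectal cancer line, so its boundaries must be checked in each model. Short incubations, other variants, and small or necrotic spheroids may behave differently. A dim core calls for varying labeling time and spheroid size to distinguish delivery from acidification. Brightness gives no numerical pH without separate calibration.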